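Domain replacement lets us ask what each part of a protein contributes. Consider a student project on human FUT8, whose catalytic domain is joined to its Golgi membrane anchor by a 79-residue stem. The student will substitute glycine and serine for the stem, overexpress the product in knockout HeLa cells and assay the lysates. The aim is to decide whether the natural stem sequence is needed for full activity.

Treat linker length as an experimental variable. Copying the natural residue count seems the fairest substitution, but it cuts FUT8 activity per amount of enzyme by about half. A very short connector almost inactivates the enzyme. Either construct alone makes the sequence appear necessary, although a 44-residue glycine-serine linker supports full activity.

The student should therefore prepare a series that includes 79 and 44 residues, normalize each activity to enzyme amount, and compare the strongest performer with wild type. When even one replacement consistently reaches that level, conclude that the natural sequence is unnecessary for activity under the conditions used.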